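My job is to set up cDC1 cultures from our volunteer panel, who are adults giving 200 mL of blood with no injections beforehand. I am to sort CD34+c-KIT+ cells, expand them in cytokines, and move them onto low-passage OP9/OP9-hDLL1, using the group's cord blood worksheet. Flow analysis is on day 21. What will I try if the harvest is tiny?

I notice that the worksheet and the samples have different origins. Conditions sufficient for one progenitor source can leave another short of support, however carefully I follow them. With non-mobilized blood, I could lose weeks blaming my hands or ordering new OP9 stocks.

These progenitors can fail to expand without feeders and grow poorly with OP9 lines alone. My fallback is to plate them on the day of sorting, 1,000 per well, onto irradiated human marrow mesenchymal stromal cells and OP9-hDLL1 (2,250 and 750). The human cells probably help them proliferate. I could hope for 100-fold expansion, about ten times the live yield, and proportionally more cDC1-like cells. Other groups' results are inconsistent, so I will split one donor between old and new feeders and count live and cDC1-like cells before rewriting the worksheet.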